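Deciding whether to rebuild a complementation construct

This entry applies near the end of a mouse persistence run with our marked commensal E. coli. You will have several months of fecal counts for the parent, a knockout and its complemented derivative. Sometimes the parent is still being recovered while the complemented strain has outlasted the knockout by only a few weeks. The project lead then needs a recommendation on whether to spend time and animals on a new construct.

Postpone the decision until you have intestinal counts. A complemented strain that has vanished from feces can still match the parent internally, so you could discard a working construct.

1. Retain every mouse to the shared endpoint, because even months of negative pellets do not establish clearance.
2. Collect final feces, then proximal small intestinal, ileal, cecal and colonic contents without carryover, because rescue may vary by region.
3. Weigh, homogenize, dilute and plate on the fecal selective medium so that counts are comparable.
4. Calculate CFU/g as colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). Use one colony to find each limit, since scant samples are less sensitive.
5. Verify colonies from fecal-negative mice. If selection relies on a plasmid, check a chromosomal marker, because plasmid loss can mimic clearance.
6. Compare loads and positive fractions by segment, remembering that nonsignificance does not establish equivalence.

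Keep the construct for carriage work if it restores internal load and distribution, and report shedding rescue as partial. Consider rebuilding if the internal defect remains. Evidence across strains is limited, so check each construct.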